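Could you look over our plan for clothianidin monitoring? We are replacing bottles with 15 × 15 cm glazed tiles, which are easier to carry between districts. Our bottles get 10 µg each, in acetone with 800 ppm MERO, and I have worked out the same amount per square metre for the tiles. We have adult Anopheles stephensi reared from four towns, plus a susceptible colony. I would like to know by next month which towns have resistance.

Hold back the town samples, because that dose, 0.357 mg/m², will probably leave even susceptible mosquitoes alive. Matching by area roughly works for insecticides in plain acetone, but those needing MERO can be 10–200 times weaker on tiles.

Settle the MERO level first, since it affects clothianidin far more on tiles than in bottles. Try 2000 ppm and confirm that your colony tolerates it alone. Extra MERO will not rescue the bottle dose, so you must also recalibrate the insecticide.

In that diluent, prepare eight fivefold concentrations starting at 10 mg/ml. Spreading 1.125 ml per tile gives 500 to about 0.006 mg/m². Dry for one hour, expose susceptible adults for 30 minutes and score at 24 hours. Add doses where mortality climbs, and confirm nearly complete kill on separately coated batches.

Take twice the concentration that kills 99.9% as your provisional discriminating dose, dividing mg/m² by 50 to get mg/ml. Then test the towns under identical conditions, alongside the colony and standard bottles. No tile dose is validated, so base formal reports on the bottles.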